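Driving a process harder often raises its useful yield only up to a point, after which the yield falls.

Adult lung organoids can be pushed toward a gas-exchanging cell type by adding a drug and removing growth signals. This full treatment gives strong markers but, for unknown reasons, can leave organoids too compact and unhealthy to separate into intact cells. The drug alone gives a more workable culture.

Likewise, a cryogenic mill with a magnetic impactor can grind dried root less finely at its maximum rate than at a medium one, perhaps because the strokes are cut short. In both cases, only a gentler run exposes the loss.

**Worked case**

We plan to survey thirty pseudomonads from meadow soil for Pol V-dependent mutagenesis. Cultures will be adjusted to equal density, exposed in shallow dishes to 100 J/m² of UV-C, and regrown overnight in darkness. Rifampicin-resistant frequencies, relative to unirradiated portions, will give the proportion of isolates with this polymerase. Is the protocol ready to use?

It too relies on a forceful setting with no intermediate one, and so cannot distinguish an inability to respond from an overshoot. The dose is the drive, and surviving mutants are the product. Heavy killing probably removes that product in sensitive isolates, so the survey would tend to undercount mutable strains. Unlike the mill's single material, thirty isolates may need different settings.

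Give every isolate a series of 0, 2, 5, 10, 20 and 100 J/m², with survival measured immediately in the suspension. Responses that are weak or absent at the top dose can reach about 5- to 60-fold at 5 J/m². Keep the sensitive isolates, since they may carry several Pol V operons. Report induction with dose and survival, and seek genetic evidence before scoring Pol V as present or absent.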